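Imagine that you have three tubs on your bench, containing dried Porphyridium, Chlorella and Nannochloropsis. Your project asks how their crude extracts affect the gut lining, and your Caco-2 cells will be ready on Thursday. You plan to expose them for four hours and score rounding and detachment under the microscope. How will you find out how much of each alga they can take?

Wash the algae before you break them. Stir each powder gently into isotonic medium at 10% w/v, spin just enough to pellet, and repeat. Then restore the volume, homogenise and titrate against unwashed extract. Why bother? Grinding straight away dissolves leftover growth medium into your lysate, and that can make one powder look slightly worse and another hundreds of times worse. We suspect salts, though we aren't certain. So keep those washes, try them on cells at equivalent doses, and check that your protein and pigment haven't left with them.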